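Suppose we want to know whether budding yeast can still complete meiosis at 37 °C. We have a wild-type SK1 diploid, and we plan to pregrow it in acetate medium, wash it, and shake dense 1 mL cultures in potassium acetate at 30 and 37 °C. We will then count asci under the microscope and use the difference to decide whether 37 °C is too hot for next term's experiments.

With that plan, you would probably give up on a temperature that works. At 37 °C, expect fewer than a tenth of SK1 cells to sporulate in those tubes. On acetate plates at the same temperature, expect three quarters or more. Culture format is the likely reason, although the two procedures also differ in pregrowth and handling, so we can't credit the agar alone. That is why I want you to adopt the whole plate procedure, beginning with the overnight culture.

Here is how it goes. You need three plates for each temperature, made with 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. For each set of three, grow the diploid overnight in 5 mL of YPD at 30 °C. Spin it at 2000 rpm for two minutes, resuspend the pellet in 450 µL of sterile water, and spread 150 µL on each plate. Now leave the plates at their assigned temperature for ten days.

Within the three days after that, scrape a quarter of each lawn into 1 mL of water. Count at least 200 cells, and then do it again. Your efficiency is the number of asci divided by the sum of asci and unsporulated cells.

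Notice that an ascus with only one or two spores counts as a success in that fraction. Those can be common, so keep a separate tally of four-spored asci. Notice also that a visible spore may be dead, since heat lowers viability in some strains. Dissect about 24 tetrads per condition, and remember that the answer leaves out the incomplete asci.

Could you save effort by leaving the 30 °C control in liquid? No, because you would then be changing method and temperature together. Put both temperatures on plates, and judge 37 °C by what you count there.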